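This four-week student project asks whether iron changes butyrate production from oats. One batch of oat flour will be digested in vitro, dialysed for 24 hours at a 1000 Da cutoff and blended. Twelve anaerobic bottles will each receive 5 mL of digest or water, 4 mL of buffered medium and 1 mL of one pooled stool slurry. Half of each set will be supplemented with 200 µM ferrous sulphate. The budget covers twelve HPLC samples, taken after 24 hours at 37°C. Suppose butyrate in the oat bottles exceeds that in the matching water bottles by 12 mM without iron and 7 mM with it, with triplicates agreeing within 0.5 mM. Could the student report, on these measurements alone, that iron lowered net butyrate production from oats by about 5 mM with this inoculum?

Let's start with what we are subtracting. The stool and medium yield some butyrate themselves, and iron could change that, but each oat group has its matching water group, so 12 minus 7 isolates the effect on the oat contribution. If we take 0.5 mM as the standard deviation in all four groups, the difference has a standard error near 0.6 mM, so 5 mM is well clear of noise.

Could the sulphate be responsible? A large dose could let sulphate reducers divert a lot of substrate, but we have only 0.2 mM. At about two lactate or butyrate molecules oxidised per sulphate, that accounts directly for roughly 0.4 mM. Acid from the iron salt is similarly small, and the medium is buffered. Iron itself can feed bacteria when scarce and disturb them when plentiful, and oat phytate may bind some, so we can't extend the result to other doses. That doesn't undermine what happened at this one.

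What about the digest? Too little dialysis leaves sugars that would normally be absorbed, while too much loses small fermentable fragments. A 1000 Da cutoff retains the large fibres, and both oat groups receive the same blended batch, so this can't create the difference. With timing, a very early sample would mostly reflect lag, and a very late one could hide a difference in rate. At 24 hours we have substantial production and a clear gap. We can't tell slower production from greater consumption or a lower final yield, but net production at a stated time doesn't require us to. Likewise, one pooled slurry says nothing about variation between people, and the claim is already limited to this inoculum.

So yes, we can be confident in reporting, on these measurements alone, that 200 µM ferrous sulphate lowered net butyrate production from the oat digest by about 5 mM at 24 hours with this inoculum.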